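To test how sensory nerves affect colon sensitivity, researchers put a drug-activated receptor into the mouse Piezo2 cell lineage. In females the drug can cause laboured breathing or death, probably because it also excites lung nerves of that lineage. The group that a marker defines can be wider than the group it was chosen to represent.

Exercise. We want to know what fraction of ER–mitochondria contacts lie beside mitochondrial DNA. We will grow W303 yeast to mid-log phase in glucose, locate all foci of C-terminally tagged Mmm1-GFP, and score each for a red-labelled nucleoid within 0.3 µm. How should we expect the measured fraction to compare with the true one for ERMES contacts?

Solution. Mmm1 corresponds to Piezo2, contacts to the colon nerves, and any other Mmm1 clusters to the suspected lung nerves. The analogy can't tell us that such clusters exist, but they do. For reasons unknown, about a quarter of tagged cells have foci separate from both mitochondria and other ERMES subunits. These enlarge the denominator while having no mitochondrial DNA beside them, so expect an underestimate, perhaps a modest one.

Nucleoids don't outline the whole organelle, so add a matrix marker in a third colour, and locate contacts with tagged Mdm12 or Mdm34. Check adjacency in slices 0.2–0.3 µm apart. If Mmm1 must stay, discard foci away from mitochondria before calculating, and state what share of foci and cells this affects.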